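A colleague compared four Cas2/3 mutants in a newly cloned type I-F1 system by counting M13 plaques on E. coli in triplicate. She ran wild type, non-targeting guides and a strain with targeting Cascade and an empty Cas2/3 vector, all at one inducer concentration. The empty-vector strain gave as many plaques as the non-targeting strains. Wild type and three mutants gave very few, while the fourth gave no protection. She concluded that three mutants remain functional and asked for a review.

Her reading is sound. M13 counts mislead when Cascade suppresses the phage by binding alone, as can happen in type I-F1, because inactive Cas2/3 mutants then appear protective. Her strain with targeting Cascade and an empty vector was fully susceptible, so protection under these conditions depends on Cas2/3, and the plaques do test its function. There is no need to move to plasmid transformation. She should divide each targeting titre by its non-targeting titre, show the replicate spread beside wild type, and report that three mutants support interference and one does not.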